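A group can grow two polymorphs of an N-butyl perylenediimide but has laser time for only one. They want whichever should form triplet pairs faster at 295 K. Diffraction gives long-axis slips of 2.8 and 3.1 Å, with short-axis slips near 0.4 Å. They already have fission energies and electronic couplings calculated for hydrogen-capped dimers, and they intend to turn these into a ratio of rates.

Work backwards from the rate, which scales roughly as V² exp(−ΔE/2kT). Here V couples the singlet to the triplet pair, and ΔE is the pair's energy minus the singlet's, including dynamic correlation. For polymorphs A and B, it follows that

rate(A)/rate(B) ≈ (V_A/V_B)² exp[−(ΔE_A − ΔE_B)/2kT].

A twofold error in one coupling thus becomes a fourfold error in the ratio.

ΔE comes mainly from the cores, so hydrogen caps serve for it. V arises where the molecules meet, and these slips can put butyl hydrogens against carbons bearing the neighbour's active orbitals. Hydrogen or methyl caps erase that contact. The resulting error can approach twofold and has either sign, so it need not cancel between polymorphs.

Therefore, locate the contacts in both intact dimers. Retain each chain through its contacting atoms, keeping at least ethyl in the crystal orientation, and recompute V without moving the cores. Because the supporting evidence is narrow and computational, compare each model with full butyl at one affordable level, extending the cap if they disagree. Carry the remaining discrepancy into the ratio, and choose on predicted speed only if it stays clearly above or below one.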